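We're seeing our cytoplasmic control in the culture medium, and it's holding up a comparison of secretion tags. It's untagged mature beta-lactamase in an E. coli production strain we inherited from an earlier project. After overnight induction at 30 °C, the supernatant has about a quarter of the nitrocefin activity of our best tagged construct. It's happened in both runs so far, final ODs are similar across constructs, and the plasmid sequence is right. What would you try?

My best bet is lysis or leakage during overnight induction. A few percent lysis can give substantial nitrocefin activity without changing the OD.

1. Sample at 2 hours, 4 hours and overnight, spinning gently and filtering. Measure activity in both supernatant and lysed pellet, since high control expression could exaggerate trivial leakage.
2. Blot both fractions for GroEL. If its percentage release tracks Bla's, harvest earlier and reduce the inducer.
3. If release starts early, check the inherited strain for pLysS, envelope mutations or a lysis cassette, and compare a fresh standard host.
4. If GroEL stays inside, retransform to exclude contamination with a tagged construct, and check for another bla gene using empty-vector and plasmid-free hosts. An AmpR backbone would need replacing.

Then compare tags by percentage released, at a time when the control is low.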